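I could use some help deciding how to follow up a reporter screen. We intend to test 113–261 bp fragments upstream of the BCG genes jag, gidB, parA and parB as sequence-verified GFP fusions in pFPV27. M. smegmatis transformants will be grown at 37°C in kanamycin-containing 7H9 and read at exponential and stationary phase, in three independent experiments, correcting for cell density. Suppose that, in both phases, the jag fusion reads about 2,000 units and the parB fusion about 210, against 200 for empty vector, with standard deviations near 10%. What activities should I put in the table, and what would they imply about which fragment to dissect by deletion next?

Let's put the signals beside the background. Empty vector gives 200 units from autofluorescence and vector read-through, so jag contributes about 1,800 and parB about 10. With standard deviations near 10%, the propagated spread is roughly 200 units for jag and 29 for parB. We therefore have one signal about nine times its spread and another about a third of its spread.

Could M. smegmatis be failing to recognise a real BCG promoter? To reverse our ranking, it would have to suppress parB selectively from more than 1,800 net units to a few tens, roughly thirtyfold or more. The two species have highly conserved housekeeping transcription machinery, including the promoter-binding regions of SigA, and both carry this chromosome partitioning locus. The jag signal also shows that the host and reporter work with at least one BCG fragment. A special regulatory requirement remains possible, but nothing here points to one.

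We should also ask whether timing hides anything. M. smegmatis doubles in roughly three hours, while GFP matures in roughly an hour or so and is long-lived. A substantially active promoter would have time to register. Persistence does mean that stationary-phase fluorescence can include protein made earlier, so equal readings need not mean equal transcription in both phases, but that leaves the ranking intact.

For each phase, we would enter jag as about 1,800 ± 200 background-subtracted units, or tenfold over vector. We would enter parB as no detectable activity, with the measured 10 ± 29 units, or 1.05-fold, alongside. That describes this fragment under these conditions, since parB itself could be transcribed from a promoter farther upstream. Of these two, we should dissect jag, starting with nested 5′ deletions, because its signal leaves ample room to measure partial losses, while the parB fragment offers no activity to map.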